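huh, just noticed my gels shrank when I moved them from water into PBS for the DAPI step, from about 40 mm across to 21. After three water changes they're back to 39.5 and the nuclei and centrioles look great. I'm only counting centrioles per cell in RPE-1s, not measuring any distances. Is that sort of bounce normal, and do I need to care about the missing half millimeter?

Yes, that bounce is normal, and you can ignore the half millimeter. The gel swells because its negative charges repel one another, and the salt in PBS screens those charges, so shrinking to about half the diameter is just what you'd expect. Washing the salt out reverses it.

Going from 40 to 39.5 mm is a difference of about 1%, which is within the error of measuring a wet gel with a ruler. It won't change your counts or your ability to separate neighboring centrioles, so go ahead and image.

A few habits help with the counting:

- Mount the gel cell side down on poly-lysine coated glass, blotting off excess water so it doesn't drift, and keep the chamber covered so it doesn't dry.
- Take stacks through the whole cell at about 0.3 to 0.5 µm steps, and check close pairs in the slices, since a projection can merge them.
- Decide beforehand how to score procentrioles. Expect two centrioles in G1 and four once duplication is under way.

Next time, you can add DAPI at about 1 µg/mL with the secondary antibodies, while the gel is already in PBS, and save yourself a round of water changes.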